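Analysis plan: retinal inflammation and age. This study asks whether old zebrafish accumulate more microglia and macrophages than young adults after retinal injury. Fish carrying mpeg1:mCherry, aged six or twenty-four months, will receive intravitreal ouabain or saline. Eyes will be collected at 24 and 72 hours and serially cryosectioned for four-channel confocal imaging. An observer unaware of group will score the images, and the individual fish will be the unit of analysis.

The primary outcome will be L-plastin-positive cells per 100 µm of inner retina. Reporter expression will not be an inclusion criterion, alone or in combination. It captures almost all leukocytes in control retina but omits many apparent macrophages after acute lesions, so it would bias the injured groups downward.

Four non-adjacent 5 µm sections per fish will receive L-plastin antibody and DAPI. Each intact nucleus within labelled cytoplasm will count once, and ingested pyknotic nuclei will be excluded. The outcome equals 100 × count / length in µm, traced along the base of the outer nuclear layer. Ages will be compared using fish means at each time.

Identity will be assessed in every group by Mpx immunostaining and H&E on adjacent sections. Counts will be interpreted as microglia plus macrophages only where neutrophils are rare and macrophage morphology predominates. Elsewhere, neutrophil density will be subtracted. These checks do not exclude lymphocytes.

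Because the extent of reporter failure and its dependence on age are unknown, the mCherry-negative fraction will be a secondary outcome. It will not be used to infer cell origin.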